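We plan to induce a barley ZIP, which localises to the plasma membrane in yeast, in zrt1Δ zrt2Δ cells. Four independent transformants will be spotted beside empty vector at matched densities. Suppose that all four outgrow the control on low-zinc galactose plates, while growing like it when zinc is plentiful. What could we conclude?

A chance suppressor would hardly account for four independent transformants. Growth can be harder to interpret when a transporter connects two internal compartments, since one loses what the other gains. An ER/Golgi ZIP can even slow this strain, probably through excess cytosolic zinc, and that calls for a rescue test with the permeant chelator TPEN.

Your protein, however, is at the cell surface. It would draw zinc from the medium, replacing the very step that the mutant lacks, and ordinary complementation is the right assay for that. Better growth specifically under zinc limitation would support zinc uptake. Photograph both media at the same time point, with the vector on each plate, and report that the barley ZIP complements the uptake defect.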